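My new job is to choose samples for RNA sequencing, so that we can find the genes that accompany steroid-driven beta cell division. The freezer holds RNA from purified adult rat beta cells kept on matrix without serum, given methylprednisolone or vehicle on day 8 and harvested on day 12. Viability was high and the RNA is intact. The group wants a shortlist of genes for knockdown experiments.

I need fresh cultures dosed by day 3 before ordering libraries. Cells left until day 6 can lose the proliferative response while staying viable, so our day 8 samples could yield a shortlist unrelated to division.

I'll keep the day 12 harvest but treat from day 1, renewing every three days, since sustained exposure keeps recruiting cells. Parallel wells will verify proliferation against vehicle through live counts and EdU on days 9–12. Evidence for this window is slim, so trusting the frozen samples would require comparing both starts with equal exposures and age-matched controls.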